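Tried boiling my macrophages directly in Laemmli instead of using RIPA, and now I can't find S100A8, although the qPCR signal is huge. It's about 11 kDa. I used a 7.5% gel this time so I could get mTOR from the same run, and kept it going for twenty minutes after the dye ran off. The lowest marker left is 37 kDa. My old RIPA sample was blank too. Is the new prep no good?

Your prep is probably fine. With 37 kDa as the lowest remaining marker, S100A8 ran off the gel.

Rerun the same lysate on a 15% or Tris-Tricine gel, stopping before the dye leaves. Transfer to 0.2 µm PVDF in 20% methanol for about 30 to 45 minutes at 100 V, and check with Ponceau that small proteins were retained. Run mTOR separately, since it needs a longer transfer.

The RIPA blank tells you nothing if it was on this gel. If it was run on a suitable one, suspect transfer through the membrane or the antibody. Include neutrophil or bone marrow lysate from the same species as a positive control. If only that works, check your culture medium, since S100A8 is also secreted. If that is blank too, compare lysis in Laemmli with and without 300 mM NaCl. SDS alone can extract a protein incompletely, though salt may not help S100A8.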